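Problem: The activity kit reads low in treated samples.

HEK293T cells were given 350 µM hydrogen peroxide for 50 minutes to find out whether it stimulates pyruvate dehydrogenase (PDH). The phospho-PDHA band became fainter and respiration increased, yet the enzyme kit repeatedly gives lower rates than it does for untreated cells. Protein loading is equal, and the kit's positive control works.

The low reading is probably real. Three cysteines in DLAT, another PDH subunit, undergo reversible oxidation that can suppress activity despite reduced phosphorylation. Increased respiration may simply reflect glutamine use.

Repeat the assay on fresh mitochondria prepared with phosphatase inhibitors and no reductant, correcting for protein. Do not add DTT to improve the signal, as it could wipe out the effect. Include cultures given Trolox, where recovery would support oxidation, and retest respiration with glutaminase blocked. This pattern has not appeared in every lab, so confirm it locally before reporting inhibition.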